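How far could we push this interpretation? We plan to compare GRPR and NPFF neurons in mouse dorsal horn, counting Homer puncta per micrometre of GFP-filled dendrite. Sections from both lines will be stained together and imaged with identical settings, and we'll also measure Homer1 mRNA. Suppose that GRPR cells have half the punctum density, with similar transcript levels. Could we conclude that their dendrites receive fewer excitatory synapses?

A referee's first thought would be batch variation, which your shared staining and settings address. The harder issue is that you are comparing two kinds of cell through an indicator assumed to work equally well in both. An observed count reflects both how many objects exist and what share can be seen. If that share differs between cell types, identical handling will preserve the difference, and it will look like biology.

Your two populations are unevenly matched in just this way. NPFF vertical cells reportedly have clear Homer puncta in their spines, whereas many excitatory synapses on GRPR cells are barely detectable, even beside brightly stained ones. You could therefore see a deficit where none exists, or exaggerate a real one. The transcript result wouldn't rescue the claim, because the weak staining occurs with normal Homer1 mRNA. Its cause is unknown, and there is no established correction factor.

You could conclude only that GRPR dendrites have fewer detectable Homer puncta. To compare synapses, give both lines Cre-dependent PSD95-tagRFP virus with the GFP vector, at about 5 × 10⁹ and 2.6 × 10⁸ genome copies respectively per 300 nl. After roughly 18 days, count tagged puncta on dendrites expressing both. The tag may not reveal every synapse and can itself alter their number, so verify that puncta face glutamatergic boutons, and check each line's spine density against fill-only controls.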